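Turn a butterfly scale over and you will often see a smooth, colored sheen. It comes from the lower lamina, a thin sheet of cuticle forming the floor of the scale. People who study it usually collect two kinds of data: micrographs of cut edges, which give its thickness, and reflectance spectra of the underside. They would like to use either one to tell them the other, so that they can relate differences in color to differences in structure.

The textbook film equation needs an empirical correction for this job. Observed peaks and troughs generally fall 40–80 nm to the red of those calculated from sectioned thickness with a chitin index of 1.56. Small viewing tilts are far too weak an explanation, while allowing for metal coating or oblique light enlarges the gap. Sublayers, curvature and ridge birefringence are possible causes, but none is established. So we work in five stages.

First, obtain a true edge view. Rock the stage to the point where the lamina's upper face gives way to its lower face, and measure there. Make twelve or more measurements over three scales, treating cover and ground scales separately.

Second, compute the ideal spectrum. Its maxima obey λ = 2nd·cosθ/(m + ½), for index n, thickness d, internal angle θ and integer order m. Average across the spread of thicknesses and the angles your objective supplies. At a numerical aperture of 0.5, peaks shorten by around 2.5%.

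Third, and above all, move every peak and trough 40–80 nm toward longer wavelengths. Those are the positions you report.

Fourth, if you are starting from a spectrum, subtract 20–25 nm from the fitted thickness to estimate what a section would show.

Fifth, calibrate. These figures rest largely on related nymphalids and one instrument setup, and findings elsewhere vary. Gather matched sections and spectra from thin through thick laminae, fit a single offset in either wavelength or thickness, and validate it on specimens excluded from the fitting.

Expect a consistent offset even with good sectioning. Look for trouble when it jumps around or the curve has the wrong shape. If you suspect pigment, immersion in index-matched oil will expose it by suppressing the interference.

Keep within thicknesses of 90–260 nm and wavelengths of 400–700 nm. The correction is untested on multilayers and ridge reflectors, it does not give intact wing color, and a lamina with a steep thickness gradient may offer no clear peak at all.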